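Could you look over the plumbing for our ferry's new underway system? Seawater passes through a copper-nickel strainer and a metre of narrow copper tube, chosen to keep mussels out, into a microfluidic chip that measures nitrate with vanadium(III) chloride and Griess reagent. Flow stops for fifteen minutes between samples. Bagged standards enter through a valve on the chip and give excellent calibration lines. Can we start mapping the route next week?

Change the plumbing first. Vanadium(III) converts dissolved Cu(II) to Cu(I), which hampers nitrate reduction and probably breaks down the dye's diazonium precursor. Interference starts around 2 µM copper, a level that a small, stagnant volume can exceed within minutes. You could lose a third of your signal, perhaps more, and still draw believable maps. Your standards skip the pipework, so they cannot warn you.

1. Install plastic tubing, a plastic strainer and a polymer filter. Check upstream for brass, bronze and copper hull paint.
2. Manage growth through filter changes and mechanical cleaning, establishing the interval aboard.
3. Before retaining any copper part, split fresh water from along the route between that part and an entirely plastic line. Include the fifteen-minute pause and run replicates.
4. Work out 100 × (copper-line reading/plastic-line reading − 1). Reject the part if this percentage is negative beyond the replicate spread.
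5. Once sailing, collect time-matched bottles independently of that plumbing, and look for shortfalls that change with salinity.

Ordinary background copper, below roughly 0.15 µM, should cause no trouble.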